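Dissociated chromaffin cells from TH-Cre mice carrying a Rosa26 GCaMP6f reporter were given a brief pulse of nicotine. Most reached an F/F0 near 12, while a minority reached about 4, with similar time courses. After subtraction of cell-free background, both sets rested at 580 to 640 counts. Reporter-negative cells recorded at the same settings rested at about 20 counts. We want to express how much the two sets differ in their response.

Begin with the light that a cell emits. Once cell-free background is removed, its baseline consists of resting indicator fluorescence G and autofluorescence A, so F0 = G + A. Stimulation multiplies only the indicator term by R, giving F = RG + A. Division yields:

F/F0 = 1 + (R − 1) × G/(G + A).

Expression therefore matters when G is comparable to A or smaller. This can happen in barely fluorescent TH-Cre cells, whose ratios would shrink while their kinetics stayed normal.

Here, however, A is about 20 counts and both baselines are near 600. The factor G/(G + A) is roughly 580/600, or 0.97, in each set. The expression reduces to F/F0 ≈ R, and a shared compression of about 3% cannot produce a threefold difference.

Use ordinary F/F0. Divide each background-subtracted peak by its prestimulus mean, and summarize amplitudes and cell counts by mouse. The minority really does have about a third of the indicator's fold change, and it is reasonable to test physiological explanations, such as differing nicotine sensitivity.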